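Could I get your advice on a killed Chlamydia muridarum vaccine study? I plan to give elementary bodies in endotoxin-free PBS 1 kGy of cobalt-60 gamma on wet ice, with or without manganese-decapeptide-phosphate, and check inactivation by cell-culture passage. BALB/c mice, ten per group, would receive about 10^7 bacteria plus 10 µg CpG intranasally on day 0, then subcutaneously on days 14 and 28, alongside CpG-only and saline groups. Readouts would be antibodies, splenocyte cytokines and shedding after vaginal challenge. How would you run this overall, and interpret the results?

I first wonder whether irradiation could blunt innate recognition of lipopolysaccharide and lipoproteins. Their receptors recognise small, robust lipid structures, though, and substantial inactivation generally takes far more than 1 kGy. Both vaccines also get their main adjuvant signal from CpG, so I wouldn't change anything for that. Protein epitopes oxidise more readily, which is what your manganese comparison tests.

I'd split one preparation between the two treatments, confirm inactivation by serial passage alongside a live control, match particle doses and add CpG afterwards. Randomise mice across cages, give medroxyprogesterone about a week before challenge, and challenge roughly four weeks after the last boost. Measure antibodies beforehand, use separate mice for pre-challenge splenocyte interferon-gamma, and count coded swabs every three or four days.

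Go ahead with shedding as the primary endpoint. Lower, shorter shedding than with CpG alone means vaccine-specific protection, and a further reduction with the manganese complex, alongside stronger immune responses, supports better antigen preservation.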